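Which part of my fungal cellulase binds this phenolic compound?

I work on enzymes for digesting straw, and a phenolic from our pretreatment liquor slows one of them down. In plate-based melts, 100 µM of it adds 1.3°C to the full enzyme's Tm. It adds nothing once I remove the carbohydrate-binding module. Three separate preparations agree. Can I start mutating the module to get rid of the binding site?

The customary move is to place the site in whichever domain the shift requires, but that also picks out domains that merely have exposed hydrophobic surfaces. Plain detergent can add a degree or two and lose its effect after the same deletion. Repeats will not help, because nonspecific binding is reproducible too.

Before mutating, set up both constructs at about 7.5 µM with equal buffer and DMSO. Give each one vehicle, phenolic, a known ligand, or 100 µM CHAPS, which is far below its critical micelle concentration. Subtract the vehicle Tm and compare. Don't borrow anyone's cutoff: results from different groups conflict, and a detergent can stabilize one enzyme while destabilizing another. Check how yours responds and by how much.

Then test saturation separately. For surface plasmon resonance, dilute twofold from around 200 µM if it dissolves, and include a positive control. A single site should plateau no higher than the immobilized protein signal multiplied by the phenolic-to-protein molecular weight ratio.

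If it does, and the constructs agree, go ahead. If CHAPS looks similar and nothing saturates, you have a module-dependent interaction without evidence of a specific site in that range. The inhibition may still be real.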